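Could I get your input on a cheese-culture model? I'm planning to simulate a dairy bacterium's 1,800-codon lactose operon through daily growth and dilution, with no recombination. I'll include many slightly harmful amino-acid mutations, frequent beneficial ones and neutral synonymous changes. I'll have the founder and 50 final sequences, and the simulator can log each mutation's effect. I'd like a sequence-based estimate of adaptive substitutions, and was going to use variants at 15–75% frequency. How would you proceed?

Without recombination, winning mutations fix their harmful neighbors too. In constant-size, 500-codon simulations, your window counts those neighbors as adaptive, and including every unfixed variant from 15% upward reduces the overestimate. Daily dilution could change that outcome, so test it.

Calculate kA − kS × PA/(PS + 1) with each window, where k counts substitutions, P counts variants within the derived-frequency window, A means amino-acid and S synonymous. Bootstrap whole sequences, and compare both estimates with the logged beneficial fixations across runs. Report both, and adopt the window that comes closer.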